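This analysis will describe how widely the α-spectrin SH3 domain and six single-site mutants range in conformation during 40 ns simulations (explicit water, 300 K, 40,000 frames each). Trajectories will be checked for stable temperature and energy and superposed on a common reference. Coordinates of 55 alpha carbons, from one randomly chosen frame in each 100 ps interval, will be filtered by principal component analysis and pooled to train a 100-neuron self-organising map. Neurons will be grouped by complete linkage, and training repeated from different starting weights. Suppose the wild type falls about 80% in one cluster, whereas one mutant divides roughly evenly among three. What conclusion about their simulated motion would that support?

If this comparison proved wrong despite stable energies and reproducible maps, I would first look at frame selection, since retraining on the same frames cannot reveal what was omitted. Keeping one frame per 100 ps leaves 400 per protein, and could miss brief excursions. However, random selection within each interval represents states in proportion to their duration, on average. The sampling error on an occupancy of 80% or 33% is roughly two percentage points, and probably less when states outlast the interval. Turning one dominant cluster into three equal ones would take an error of tens of points, so I can dismiss this.

I would next ask whether the clustering exaggerates the difference. A compact distribution lying at the junction of three clusters could divide evenly without being any broader. That requires a rather particular placement, and complete linkage tends to produce compact groups covering different parts of the pooled data. I think real broadening is likelier, and comparing representative structures and each protein's spread about its own mean would confirm it. The three clusters need not be separate energy wells.

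Finally, I wonder whether 40 ns captures typical behaviour. The mutant might pass through three regions only once, and another wild-type run might wander further. This could substantially alter estimates of equilibrium populations, but it does not alter the description of what these trajectories did, which is the stated aim.

I would conclude that the mutant sampled a broader, more evenly occupied range of backbone conformations, while the wild type stayed mainly within one conformational family. That supports greater conformational flexibility of this mutant in these 40 ns simulations. Plotting cluster membership against time would show whether it switched repeatedly or drifted, and the representative structures would show which segments moved.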